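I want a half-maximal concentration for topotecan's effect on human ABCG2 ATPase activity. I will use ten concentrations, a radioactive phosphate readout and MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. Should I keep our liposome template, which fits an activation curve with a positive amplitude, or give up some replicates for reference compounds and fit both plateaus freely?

Best answer: Topotecan's fluorescence often worries people, but it cannot disturb radioactive counting. Look instead at the assumption about direction that your template carries between membrane systems. A titration takes an enzyme from its vacant speed towards its occupied speed. Raise the starting point far enough, and the curve runs downhill.

Nanodiscs raise that starting point for ABCG2. A fit allowed only to climb would return roughly zero amplitude, suggesting that the drug does nothing or that the protein can go no faster.

In fact topotecan, a stimulator in liposomes, reduces hydrolysis in these discs, probably because closure takes longer with it bound. The protein can go faster, as it does with estrone-3-sulfate. Take your second option, with drug-free, 50 µM estrone-3-sulfate and known inhibitor references on the same preparation. Allow a negative amplitude, repeat with a fresh reconstitution, and report the midpoint as half-maximal slowing by a transported substrate.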